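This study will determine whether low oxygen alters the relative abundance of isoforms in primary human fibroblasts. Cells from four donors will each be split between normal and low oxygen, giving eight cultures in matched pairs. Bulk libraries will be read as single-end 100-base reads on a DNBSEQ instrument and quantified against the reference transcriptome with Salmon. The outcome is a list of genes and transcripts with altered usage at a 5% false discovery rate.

Short reads remain ambiguous between isoforms regardless of instrument or pairing, so testing undivided estimates in edgeR would carry excess variance into the model. We will request 100 Gibbs samples, read them with catchSalmon, and analyze `catch$counts / catch$annotation$Overdispersion`.

The primary analysis will use edgeR 4.6 or above. A DGEList with gene identifiers will pass through filterByExpr, normLibSizes and glmQLFit with the design `~ donor + oxygen`. We will apply diffSplice to the oxygen coefficient and report topSplice t-tests for transcripts and Simes P-values for genes.

Inputs for secondary analyses are fixed in advance. Divided counts will go to limma and gene-level DEXSeq. Raw estimates will go to satuRn, because division degrades its ranking, and its expected lack of discoveries with four donors will not count against the primary results. DRIMSeq is excluded because it remains liberal either way.

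Support comes from two-group simulations with modest biological variability, and independent results are mixed. We will therefore inspect dispersion plots for a tighter trend after division, and t-test P-value histograms for flatness outside the lowest values.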